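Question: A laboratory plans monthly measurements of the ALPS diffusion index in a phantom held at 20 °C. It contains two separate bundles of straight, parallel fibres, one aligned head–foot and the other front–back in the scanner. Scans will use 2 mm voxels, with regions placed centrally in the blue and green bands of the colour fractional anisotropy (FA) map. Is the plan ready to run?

Model answer: Diffusion varies with temperature, but the thermostatic control removes that obvious concern.

Choosing regions by colour resembles a risky practice, in which a score is trusted without checking what else feeds it. Such a score misleads only if a second contributor is present. In brains, that contributor is a minority of left–right fibres, which raises the ALPS numerator while voxels stay blue or green with normal FA. Brain regions are therefore better chosen after blacking out voxels whose middle-to-smallest eigenvalue ratio exceeds about 1.8.

Here, however, the construction tells us every fibre's direction. The bundles are separate and neither runs left–right, so there is no hidden population for a mask to find. The plan is ready. Place the regions on the ordinary colour map, calculate the index, and repeat monthly.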